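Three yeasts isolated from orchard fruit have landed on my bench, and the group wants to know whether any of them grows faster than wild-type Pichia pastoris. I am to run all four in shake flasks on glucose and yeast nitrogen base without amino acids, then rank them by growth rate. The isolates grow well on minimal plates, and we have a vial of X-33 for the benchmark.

The benchmark is X-33, and the medium has no histidine. Despite its wild-type label, that strain has a faulty His4 enzyme (C557G) and grows slowly when it must make its own histidine. An ordinary isolate could beat it and look exceptional.

I will request Y-11430 (CBS7435), the unmutagenized ancestor, as the comparator. Feeding X-33 would not make it wild type, since it also has over 70 other mutations from its parent, GS115.

If X-33 stays on the panel, its starter and test flasks both get 40 mg/L filter-sterilized L-histidine, with glucose at 5 g/L. The other yeasts will get the same medium to keep the ranking fair. I will read replicate flasks hourly, fit ln(OD) against time over the exponential stretch, and confirm that 80 mg/L makes X-33 no faster.

I have no reason to assume that the orchard yeasts share this defect, but flasks without histidine will show whether they respond. The final ranking will name the benchmark strain and the supplement.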